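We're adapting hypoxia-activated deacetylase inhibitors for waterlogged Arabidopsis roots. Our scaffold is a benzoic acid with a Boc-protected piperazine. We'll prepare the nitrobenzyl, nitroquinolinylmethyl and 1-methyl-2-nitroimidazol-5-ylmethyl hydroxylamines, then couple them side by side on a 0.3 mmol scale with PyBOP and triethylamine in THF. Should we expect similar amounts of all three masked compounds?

A parallel synthesis makes the operations identical, but each flask depends on a different building block. Compounds with the same reactive end can have very different lifetimes, so a uniform procedure can leave a gap wherever one fails to last.

Your first two hydroxylamines normally couple in about 60–90%. The nitroimidazole one is unstable, which is known from experience and has no established explanation. As the trouble lies in the reagent, I wouldn't expect your different acid to cure it. That flask is likely to disappoint, and you might drop the mask before a root ever sees it.

Couple the first two as planned, and make the third by alkylating its hydroxamic acid. Keep the Boc group on, activate with 1.5 equivalents of carbonyldiimidazole, and add 2 equivalents of hydroxylamine hydrochloride. Treat the isolated product with sodium hydride in dry DMF (−5 °C, 20 minutes), followed by the chloromethyl nitroimidazole (room temperature, 18 hours). Never heat this mixture, which can run away. The O-alkyl yield is about 70–85% with a protected cinnamic substrate, but evidence stops at that scaffold, so begin with a small trial using 1.0–1.1 equivalents each of base and chloride.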